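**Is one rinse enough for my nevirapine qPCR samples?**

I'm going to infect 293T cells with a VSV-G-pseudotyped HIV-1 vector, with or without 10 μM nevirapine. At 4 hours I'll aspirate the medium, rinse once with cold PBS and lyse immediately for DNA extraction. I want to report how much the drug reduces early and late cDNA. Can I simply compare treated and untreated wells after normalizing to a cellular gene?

The cDNA in a lysate comes from synthesis that took place before the cells were broken open. Your treated samples will therefore reflect only time spent in nevirapine, which is exactly what you want to measure.

Removal becomes a concern when people keep these cells growing and count the medium change as the moment reverse transcription resumes. After 4 hours at 10 μM, synthesis by this vector in 293T cells remains suppressed in fresh medium, although binding is reversible. Anyone timing a restart needs to follow late cDNA after removal to see when it actually rises.

You are lysing at the end of the exposure, so there is no recovery period and nothing in your calculation depends on a restart. Extra washes or a recovery series would add nothing to this comparison.

Normalize each target to your cellular gene, divide treated by untreated, and subtract that ratio from one to get the fractional reduction. Do this separately for early and late products, and go ahead with your single rinse.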